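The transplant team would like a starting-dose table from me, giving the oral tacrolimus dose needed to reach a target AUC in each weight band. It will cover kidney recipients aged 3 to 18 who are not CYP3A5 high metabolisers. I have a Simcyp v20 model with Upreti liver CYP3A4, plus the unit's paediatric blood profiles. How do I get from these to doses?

My doses will inherit any AUC error. With Upreti in the liver, v20 defaults to an adult-level gut and overpredicts these children's exposure about twofold, so I would propose roughly half the dose needed. Putting Upreti's parameters in the gut too corrects most of this, although peaks run high and troughs somewhat low. As labs disagree in their results, I must compare flat and Upreti gut runs, with one liver curve, against our AUCs, peaks and troughs across age. I'll set both organs to Upreti, make that check, and then calculate the table.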